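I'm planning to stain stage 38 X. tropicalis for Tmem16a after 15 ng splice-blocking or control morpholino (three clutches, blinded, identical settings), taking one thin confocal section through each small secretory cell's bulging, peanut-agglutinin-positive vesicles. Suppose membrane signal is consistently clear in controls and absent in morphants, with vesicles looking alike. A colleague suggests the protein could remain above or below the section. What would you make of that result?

For this result to be falsely read as protein loss, Tmem16a would have to lie within the section in controls but consistently outside it in morphants. Blinding and identical settings would not detect that, because the error would enter when the plane was chosen.

The plane, however, is set by an independent landmark, the bulging peanut-agglutinin-positive vesicles at the cell apex. Controls show that this plane reliably captures Tmem16a, and the similar vesicles in morphants argue against a displaced landmark. Random focusing errors would produce misses in both groups. Even a thin optical section collects light over roughly a micrometre, so a systematic miss would require nearly all the protein to move beyond that depth, cell after cell, while apical structure stayed the same. A splice-altered product could be retained deeper in the cell, but reduced production is the simpler expectation, and retention would still mean loss from the normal membrane site.

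The result therefore supports morpholino depletion of Tmem16a to below detection at that membrane, and supports the specificity of the stain. It does not establish that the whole cell contains none, but the colleague's explanation is unlikely, and a z-stack is not required for this conclusion.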